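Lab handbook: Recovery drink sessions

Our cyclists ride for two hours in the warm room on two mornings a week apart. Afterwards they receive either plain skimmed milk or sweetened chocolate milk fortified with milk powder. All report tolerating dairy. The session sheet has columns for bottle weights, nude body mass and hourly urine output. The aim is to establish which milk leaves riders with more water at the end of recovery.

1. Record each milk's water (mass minus solids), lactose and carbohydrate per kilogram of rider. Equal bottles supply unequal water.
2. Collect and weigh every stool separately from urine, noting consistency. This step matters most. After hard riding, even dairy-tolerant people can malabsorb concentrated milk, and the resulting stool water can cancel or reverse a urine saving.
3. Following a day of meals low in fermentable carbohydrate, log symptoms and breath hydrogen at baseline and half-hourly for at least four hours. A rise above 10–20 ppm suggests malabsorption but cannot quantify water loss.
4. Ask about diarrhoea the next morning, because symptoms can arrive late.
5. Calculate retained water = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses. Dry samples to find the fraction, or try 0.75–0.90. A ranking that flips within this range is unresolved.
6. Plot each rider's difference between milks, entering zero stool when none was passed. A few riders can drive the mean.
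7. Cross-check against body mass, plasma osmolality and plasma volume, since the scale alone includes fluid still in the gut.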